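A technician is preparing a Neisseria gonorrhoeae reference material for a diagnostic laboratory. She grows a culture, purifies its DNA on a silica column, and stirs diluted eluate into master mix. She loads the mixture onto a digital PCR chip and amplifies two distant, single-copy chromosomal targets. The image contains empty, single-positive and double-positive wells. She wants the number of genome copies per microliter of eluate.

**1. When does combining a gonococcal sample with master mix before loading distort the result?**

It does so when the aim is to count intact cells. The reagents can lyse them in the tube, allowing targets from one cell to drift into different wells. Such samples call for loading the cells in medium first, followed by PCR mix and then oil.

**2. Does the technician need to repeat her run that way?**

She does not, because her sample is column-purified DNA and contains no cells to break. Premixing is appropriate. Single positives are expected because extraction shears chromosomes, and each target is counted whether or not it remains joined to the other.

**3. How should she calculate the concentration?**

For each target, she finds the fraction of wells negative for it, q, and calculates −ln(q) to obtain mean copies per well. She divides by the well volume in microliters and multiplies by the total dilution, including dilution into the reaction. If the two targets roughly agree, she reports their average as genome equivalents per microliter.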